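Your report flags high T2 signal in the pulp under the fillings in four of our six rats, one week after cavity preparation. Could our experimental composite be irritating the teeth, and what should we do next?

It could be, but first check that the signal is abnormal. Healthy pulp horns in young rats are usually bright on T2, so compare its extent with undrilled molars of the same age. Brightness confined to the horn neither shows nor excludes mild pulpitis, while wider spread suggests inflammation.

If it does extend further, the drilling itself is the likelier cause at one week, though T2 signal alone can't separate that from a material effect. I'd consider the causes in this order:

- Preparation injury commonly causes edema that settles over a few weeks. Use water cooling, fresh burs, light pressure and a consistent depth.
- Leaking margins let bacteria in and sustain inflammation. Inspect the fillings under magnification, and improve isolation and bonding if you find gaps.
- The composite or adhesive may release irritating monomers, especially if undercured or placed over thin dentin. Check lamp output and curing time.

Next, compare remaining dentin thickness in the four flagged rats and the other two, ideally by micro-CT. If the bright pulps lie under the deepest cavities, standardize the preparation first. Rescan all six at four weeks, then take the teeth for H&E and a bacterial stain, since fading signal can mean recovery, severe inflammation or necrosis.

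To test the material directly, place your composite and an established one in opposite molars, with matched cavities and the same adhesive, and compare histology at one and four weeks. Persistently worse inflammation under yours, without bacteria, would implicate it. In that case, test extracts of cured discs on pulp cells before using more animals.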